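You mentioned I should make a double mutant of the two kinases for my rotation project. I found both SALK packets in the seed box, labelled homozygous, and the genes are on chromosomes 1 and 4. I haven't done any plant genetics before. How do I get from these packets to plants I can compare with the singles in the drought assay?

Cross them and find the double in the F2. Allow about seven months.

1. Sow both lines and Col-0. Confirm homozygosity by PCR, using gene primers from SIGnAL's T-DNA tool and the border primer LBb1.3. Homozygotes give only the insertion band.
2. Have someone demonstrate crossing, then emasculate six unopened buds and pollinate with the other line. Record which plants you used.
3. Confirm both insertions in one F1 and let it self. A packet can occasionally hide different rearrangements beside the insertion, so using one F1 keeps your singles and doubles matched.
4. Genotype about 96 F2 plants. The genes are unlinked, so expect one double in 16. Keep both singles and wild-type siblings too.
5. Check transcript loss by RT-PCR, and grow all four genotypes together for matched F3 assay seed.

If no double appears, self a plant homozygous for one insertion and heterozygous for the other. A quarter should be doubles, unless viability or transmission suffers.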